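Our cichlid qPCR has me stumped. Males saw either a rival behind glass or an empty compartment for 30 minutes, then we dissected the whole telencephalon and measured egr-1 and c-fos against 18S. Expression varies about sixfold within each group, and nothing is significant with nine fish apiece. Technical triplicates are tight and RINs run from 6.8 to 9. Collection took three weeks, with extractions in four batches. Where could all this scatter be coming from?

I'd suspect sample preparation and normalization first. Tight triplicates only vouch for the qPCR step, and 18S is so abundant, and responds so differently to degradation, that it can track mRNA poorly. Plot raw 18S Cq and each target's delta Cq against extraction batch, RIN and collection date. If 18S varies by more than about a cycle at equal input, or samples cluster by batch, start there.

Remake all the cDNA in one run from equal amounts of DNase-treated RNA, with no-RT controls. Normalize to two or three references checked for stability, such as ef1a, rpl13a and actb. Analyze delta Cq with batch and RIN as covariates, provided both treatments appear across batches.

The next suspect is the fish. If egr-1 and c-fos still rise and fall together after renormalizing, compare them with aggression, social status and time of day. Males differ greatly in how much they engage a rival, and recent handling can activate controls. Next time, acclimate at least overnight, film the trials, dissect within a few minutes and balance groups across days and extractions.

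Finally, whole telencephalon can dilute a local response. If cleaner data still show nothing, use punches or in situs for Dm, Dl, Vv and the preoptic area before adding more fish.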